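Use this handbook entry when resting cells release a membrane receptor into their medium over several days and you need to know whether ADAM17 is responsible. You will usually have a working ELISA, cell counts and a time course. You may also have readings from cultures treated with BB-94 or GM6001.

1. **Schedule stable knockdown regardless of the drug results.** High doses, replaced daily, can leave prolonged basal shedding largely untouched even when it depends on ADAM17. How widely this happens is unknown.
2. **Introduce two independent lentiviral shRNAs and select the cells.** Transient silencing may fade, and one hairpin may act off target. Carry non-targeting, empty-vector and untransduced controls.
3. **Blot at the start and finish of collection.** Depletion must last throughout.
4. **Assay 72-hour medium and correct for cell number.** Surface receptor can stay flat while shedding drops. Report 1 − (knockdown ÷ non-targeting control), using at least three biological replicates and two isolates.
5. **Compare TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus.** Sensitivity to TIMP-3 alone is supportive, although it also inhibits other proteases. Titrate and check caspase-3, since it can kill cells.
6. **Decide from the knockdown.** Retain ADAM17 if both hairpins lower release. Reject a major role only when depletion is strong and the confidence interval excludes a meaningful decrease. Repeat poor or conflicting knockdowns, which settle nothing.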